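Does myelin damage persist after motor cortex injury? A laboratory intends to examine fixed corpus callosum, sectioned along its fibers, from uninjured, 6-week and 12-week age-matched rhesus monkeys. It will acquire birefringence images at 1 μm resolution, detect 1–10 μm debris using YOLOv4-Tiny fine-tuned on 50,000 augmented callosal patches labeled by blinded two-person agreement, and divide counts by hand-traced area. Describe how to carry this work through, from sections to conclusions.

Myelin is birefringent because its lipids are ordered across the sheath. Fibers cut lengthwise therefore appear as aligned streaks, while degraded myelin forms distinct rings and globules.

Cut sections of equal thickness at matched callosal levels, including those carrying motor fibers. Mount them in an index-matching medium such as glycerol, avoiding lipid solvents, and image coded slides with fixed settings. Split the labeled patches by animal before augmentation, train the detector, and check precision and recall on held-out animals from each group. Debris near 1 μm will sometimes be missed, but all groups share that limit, so the counts remain a useful comparative index.

Fix the confidence threshold, merge duplicate detections where tiles overlap, and exclude folds and tears from both counts and traced area. Calculate debris per mm² for each monkey, then compare groups with confidence intervals, treating the animal as the replicate.

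Density above control at both times means damage persists through 12 weeks. A 6-week rise followed by a return toward control indicates debris clearance, though not necessarily remyelination.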